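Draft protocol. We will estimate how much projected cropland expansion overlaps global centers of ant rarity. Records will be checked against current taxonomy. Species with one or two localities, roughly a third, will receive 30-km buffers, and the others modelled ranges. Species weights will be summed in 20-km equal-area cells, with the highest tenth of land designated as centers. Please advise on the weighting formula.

Comments. The quantity behind this score reflects how thoroughly each case was observed, as well as its biology. Differences in such a side factor are easily credited to the biology. Cultured lung cells, similarly, can seem slow at transporting particles, possibly just because a deeper film of liquid covers them.

Here, thin documentation shrinks the mapped area, A. The customary weight, 1/A, would raise false centers at collecting sites, and the overlap would partly describe threats to places that entomologists visit. Damping must reach the range sizes that these species might really have, far above one buffer's 2,827 km². Please add these steps.

1. Weight all species by 1/(A + c), provisionally setting c to 60,000 km², a value not validated against true ranges.
2. Also map c = 0, 5,000, 15,000, 30,000 and 120,000 km².
3. Adopt the lowest value that removes most buffer-sized specks but retains small, well-established centers, and report which threatened centers depend on that choice.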